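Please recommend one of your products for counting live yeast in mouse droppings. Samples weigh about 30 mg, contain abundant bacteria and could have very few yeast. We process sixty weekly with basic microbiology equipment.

Use Sabouraud dextrose agar with chloramphenicol, bought as ready-poured plates. It counts only viable yeast, suppresses most gut bacteria and needs little more than a vortex and an incubator.

Collect fresh droppings into preweighed tubes, weigh them and keep them cool until plating, within a few hours. Add 0.5 mL of sterile PBS, let them soften for ten minutes, then mash and vortex. Avoid fine lysis beads, which kill yeast. Spread 100 µL each of the neat suspension and a tenfold dilution, diluting further for heavily colonized mice. Incubate at 30°C, count at 48 hours and hold negative plates for five days.

For a 30 mg sample, one colony on the neat plate represents about 170 CFU/g. When you expect very few yeast, spread the whole suspension over three plates, which lowers the limit to about 35 CFU/g. Pooling several droppings from the same mouse improves it further if you plate them all. Allow about 200 plates a week, including a PBS blank and a known positive with each run.

If bacteria break through, switch to a version that also contains gentamicin. A quick wet mount will settle doubtful colonies, since yeast are much larger and often budding. Chromogenic Candida agar is worth its extra cost only if you need to tell species apart.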